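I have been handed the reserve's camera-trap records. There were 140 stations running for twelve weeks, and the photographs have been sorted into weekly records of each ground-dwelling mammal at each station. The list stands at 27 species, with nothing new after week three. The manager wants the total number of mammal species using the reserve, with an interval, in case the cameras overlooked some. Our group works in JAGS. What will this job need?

I should calculate how complete the survey is before trusting or rejecting any richness diagnostics. A list that levelled off so early may be nearly complete, and that is where a data-augmented occupancy model can give its worst R-hat.

1. I'll treat weeks as visits, add all-zero species, and define richness N as the sum of inclusion indicators w. Inclusion probability gets Beta(0.001, 1), and logit-scale community means get normals with SD 2.25. Very wide normals with uniform inclusion invite huge upper limits.

2. From a pilot fit, I'll draw occupancy ψ and weekly detection p from the community distributions and average [1 − ψ(1 − (1 − p)^12)]^140 to get the share missed.

3. If that is almost zero, the indicators may barely move, pushing R-hat for N past 1.5 or to infinity. Simply running longer may achieve nothing. I'll assess hyperparameters on their own, start chains with none, half and all of the added species included, and plot N for each. A flat line at 27 doesn't establish certainty, and persistent sticking goes in my report.

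4. If the share exceeds roughly 15–20%, I expect easier mixing but a broad, often inflated estimate. I could then say only that mammals may have been overlooked.

5. I'll add rows until under 1% of draws fall in the top tenth of the range from the smallest sampled N to the ceiling, or cap N at the known regional pool.

6. I'll refit with other priors and covariates, since omitted predictors can produce confident underestimates. I'll also examine the low end of detectability: too much weight there inflates N, and too little deflates it. Animals that almost never trigger cameras can't be ruled out.

The sticking may occur because w can switch only when its species occupies no station. That explanation is untested, and another sampler might behave differently, so I'll rely on my traces. If the manager can do without N, a fixed species list should run considerably faster.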